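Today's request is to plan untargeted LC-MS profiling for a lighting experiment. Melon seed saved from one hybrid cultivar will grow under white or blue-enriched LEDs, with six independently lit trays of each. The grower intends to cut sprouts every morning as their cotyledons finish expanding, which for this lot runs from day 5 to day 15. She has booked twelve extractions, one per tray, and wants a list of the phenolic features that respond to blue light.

Ten days between first and last cuts is what catches my eye. Equally expanded sprouts picked a week apart can have very different phenolics, possibly outweighing the lamps' effect. If lighting shifts the timing, twelve blended extracts could separate neatly on a score plot just because their proportions differ. A response confined to quick sprouts would meanwhile be diluted.

I need twenty-four extractions. I will time roughly 200 seeds, fix early and late windows in advance, and have the daily cuts filed accordingly. Each tray's two cohorts get counted, weighed and freeze-dried apart, using identical organs, with sowing sufficient for about 0.1 g dry apiece.

My model for each feature will contain light, cohort and their interaction, plus a random tray term because paired cohorts share a tray. I will list light responses by cohort, with dry-mass shares.

I am extrapolating from limited salt evidence, so I should check whether the cohorts really differ here. Even if they do, I cannot tell whether germination speed, time under the lamps or genotype is responsible.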